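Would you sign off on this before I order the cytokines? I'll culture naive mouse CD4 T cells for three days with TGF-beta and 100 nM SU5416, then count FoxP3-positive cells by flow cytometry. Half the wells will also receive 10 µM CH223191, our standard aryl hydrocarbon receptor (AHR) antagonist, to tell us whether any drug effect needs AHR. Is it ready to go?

Not quite, because the whole mechanistic answer hangs on one inhibitor that hasn't been calibrated against your stimulus. A standard inhibitor becomes standard by stopping certain activators, and others may get past it while using the very same protein.

SU5416 can do this to CH223191. In short hepatoma reporter assays, your two doses together can read much like SU5416 alone, although the response depends on AHR. The explanation is unknown, results across labs are inconsistent, and three-day T cell cultures may differ. If it happens in yours, you would wrongly call an AHR effect independent of the receptor.

Add a pilot under your culture conditions, using Cyp1a1 RNA to follow AHR activity. Find a time when induction is clear, since the SU5416 response can be transient. Then titrate SU5416 to below its EC50, with and without 10 µM antagonist, using 1 nM TCDD as the control for blockade. If SU5416 is only weakly inhibited, base the FoxP3 conclusion on T cells from AHR-deficient mice and their wild-type littermates.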